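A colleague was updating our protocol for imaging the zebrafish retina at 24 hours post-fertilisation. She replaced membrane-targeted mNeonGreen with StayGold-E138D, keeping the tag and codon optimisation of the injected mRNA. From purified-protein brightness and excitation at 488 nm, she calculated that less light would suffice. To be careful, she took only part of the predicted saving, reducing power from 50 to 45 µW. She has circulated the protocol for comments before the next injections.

The setting should be about 100 µW. Her margin looks prudent, but it still assumes that E138D is the brighter protein. In day-old embryos with this kind of construct it is roughly half as bright as mNeonGreen, so 45 µW would give less than half our usual signal.

Purified-protein measurements leave out how much protein folds, matures and survives at the embryo's temperature. Which factor explains the gap is unknown. Nor would another monomer justify a reduction, because mStayGold only equals mNeonGreen and mBaoJin is dimmer. The reason to adopt these proteins is that they bleach slowly.

The 100 µW figure rests on benchmarks from a single confocal, so the protocol should include a calibration.

1. Keep the matched tags and codon optimisation, and retain mNeonGreen as the standard. Add mStayGold if possible.
2. Deliver each mRNA into one-cell embryos with equally tagged mScarlet3 mRNA, about 40 pg of each, so that injection differences cancel.
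3. Acquire three fields from each of roughly 20 embryos per group, using one set of settings.
4. Remove the laser-off background from both channels and calculate mean green over mean red. Use one average per embryo in Kruskal–Wallis and Dunn's tests.
5. Calculate B as the candidate's mean ratio over the standard's, or use 1 if they are indistinguishable. Below saturation, the new power is 50 µW/B.
6. Confirm that raw intensity and membrane detail match our present images.
7. Before time lapses, run triplicate series of several hundred frames at several powers. Normalise each to its start and compare those with equal initial signal, because equal power favours the dim protein. Log the scanned area and the power after the objective.

She need not hold back for fear of fading, least of all in single images. E138D should outlast mNeonGreen even at twice the power, although this is less firmly established than its brightness. For long recordings, mStayGold is the better choice.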